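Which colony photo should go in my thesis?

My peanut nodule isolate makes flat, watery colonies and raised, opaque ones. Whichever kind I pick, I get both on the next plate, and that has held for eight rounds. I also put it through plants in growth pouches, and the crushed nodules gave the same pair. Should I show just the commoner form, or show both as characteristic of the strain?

Best answer: First check whether you have two organisms. Partners stuck together can pass through all eight streaks and a nodule too. Vortex a single colony flat out for five minutes in buffer with sodium deoxycholate, then spread dilutions and wait a week or more. There's no settled concentration, so compare several weak ones with plain buffer, making sure neither type gets killed. Replate and fingerprint several of each. If each keeps its look and their fingerprints differ, write up two strains. Consider dimorphism if they match genetically, especially if both forms still return.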